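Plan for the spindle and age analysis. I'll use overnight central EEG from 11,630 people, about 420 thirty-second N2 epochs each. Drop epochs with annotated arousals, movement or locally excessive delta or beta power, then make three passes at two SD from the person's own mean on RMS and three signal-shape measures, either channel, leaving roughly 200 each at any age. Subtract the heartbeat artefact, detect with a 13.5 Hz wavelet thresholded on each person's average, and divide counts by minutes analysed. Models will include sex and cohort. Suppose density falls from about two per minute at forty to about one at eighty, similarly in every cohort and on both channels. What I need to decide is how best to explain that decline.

I start with what the detector responds to: bursts near 13.5 Hz that stand out from each person's own average. Uniform attenuation by skull or scalp therefore cancels. Spindles weakening relative to background would be missed more often, which could contribute appreciably, although that is itself a spindle change. Abundant spindles also raise younger people's thresholds, tending to shrink the difference. A frequency shift of a few tenths of a hertz is too small to halve detection with a typical wavelet.

I also wonder about discarding over half the epochs, since RMS and shape filters could remove spindle-rich ones. That may bias absolute density, but creating this decline would require strongly age-dependent selection. Similar retention across ages makes that unlikely, though not impossible, and dividing by analysed minutes handles the lost time.

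If spindles did not change with age, I would expect roughly flat density, or artefactual slopes varying with cohort and equipment, especially with heartbeat contamination removed.

I would therefore explain the result as a real, roughly 50% age-associated reduction in detectable fast spindles during N2, most plausibly reflecting ageing thalamocortical circuits producing fewer and weaker bursts. These cross-sectional data do not establish the cellular cause or any individual's rate of decline.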